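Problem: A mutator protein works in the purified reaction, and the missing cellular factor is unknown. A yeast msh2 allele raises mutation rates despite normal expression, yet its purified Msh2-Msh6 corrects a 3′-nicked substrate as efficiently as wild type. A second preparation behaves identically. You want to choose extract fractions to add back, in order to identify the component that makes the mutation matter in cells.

Possible cause: There may be no missing factor. Around 100 mM KCl, a protein that activates Mlh1-Pms1 poorly can still deliver full, endonuclease-dependent repair. Salty column fractions could then expose the defect and be mistaken for the factor you seek.

Remedy: Before fractionating, add up concentration times volume for every source of salt, including protein stocks, and divide by the reaction volume. Set mutant and wild-type reactions to 100 and 140 mM total KCl. Assay both repair and direct nicking at each setting, omitting Exo1, RPA and polymerase for nicking. The higher setting rests on sparse evidence, so reduce it if wild type falters. Over at least three experiments, divide background-subtracted mutant activity by background-subtracted wild-type activity.

Interpretation: A deficit that emerges at higher salt and recedes at lower salt offers an explanation for the phenotype without a new component. If none emerges, consider functions that nicking may not require, such as sliding clamp formation. Should you proceed to add-backs, hold total salt constant across fractions.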